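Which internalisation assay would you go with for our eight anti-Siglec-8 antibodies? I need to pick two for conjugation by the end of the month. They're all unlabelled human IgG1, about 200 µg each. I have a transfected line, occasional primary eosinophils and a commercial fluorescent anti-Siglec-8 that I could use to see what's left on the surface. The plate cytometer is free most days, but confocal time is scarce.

I'd screen all eight on the plate cytometer using an anti-human Fc Fab carrying a pH-sensitive dye, such as Zenon pHrodo. It takes only a few micrograms of each antibody and reports arrival in acidic compartments, which most conjugates need. A monovalent Fab also avoids artificial crosslinking.

Precomplex at about 3:1 Fab to antibody by moles, then add 0.1, 1 and 10 µg/mL antibody to 50,000 transfectants per well. Read duplicates at 1, 4 and 24 hours, with irrelevant IgG1, parental cells and a plate on ice as controls. Measure binding on ice with an ordinary secondary too, to distinguish efficient uptake from strong binding.

Your commercial antibody is only useful where it doesn't compete, because a blocked epitope looks like internalisation. Check by prebinding each candidate on ice. Alternatively, coat cells, wash, warm and detect remaining surface IgG, though dissociation also lowers that signal.

Confirm the best three or four on eosinophils in week two, with a viability dye because Siglec-8 ligation can kill them, especially after IL-5 priming. Avoid human IgG as Fc block, since it captures the Fab. If your payload is cytotoxic, choose the final pair by killing of transfectants with a toxin-coupled anti-human Fab. Save confocal for an optional lysosomal colocalisation check on the winners.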